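A hurried reader of flow cytometry data might decide that a cell-displayed protein grips its target more tightly in albumin, because the signal rises. However, blood-like albumin concentrations can lift the signals of unrelated binders too, possibly through crowding or by keeping target off the plastic.

An opposite error arises with engineered light-harvesting proteins from bacteria. Everyday salt levels can suppress their weak assembly without calcium, for unexplained reasons, and calcium is then wrongly declared indispensable. The mechanisms may differ, but in both fields the protein gets the credit or blame for what a major component of its surroundings has done.

The following case applies this to troubleshooting.

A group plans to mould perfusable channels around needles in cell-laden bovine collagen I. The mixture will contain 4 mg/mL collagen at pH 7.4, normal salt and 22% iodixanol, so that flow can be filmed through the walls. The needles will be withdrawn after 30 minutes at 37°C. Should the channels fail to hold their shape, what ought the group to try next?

Buying fresh collagen would repeat the mistake of looking only at the protein. The counterpart of albumin and salt is iodixanol, which would accompany every new batch. Since the parallels point in opposite directions, its effect must be learned from collagen itself: it inhibits fibril assembly. The group might abandon collagen as too soft when it had never gelled.

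A concentration of 3% can prevent setting, and removal restores it. The next attempt should therefore be moulded without iodixanol, set for 30–60 minutes at 37°C, and then bathed in two or three changes of isotonic iodixanol medium. A cell-free pilot must establish whether the walls survive soaking.

If iodixanol has to be present throughout, crosslink covalently, accepting that the product may not be fibrillar. Use 0.3% norbornene-modified collagen, 2.5% thiolated gelatin, 22% iodixanol and 0.05% LAP photoinitiator, all w/v, and cure at 405 nm, testing doses near 500 mJ/cm².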